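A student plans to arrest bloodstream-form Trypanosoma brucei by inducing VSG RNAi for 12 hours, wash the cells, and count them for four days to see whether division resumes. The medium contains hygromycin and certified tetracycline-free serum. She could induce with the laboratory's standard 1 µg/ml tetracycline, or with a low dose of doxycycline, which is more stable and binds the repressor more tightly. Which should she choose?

Induction by the serum is the usual concern, but hers is tetracycline-free. More important is that her experiment depends on taking a signal away. Washing removes only a fraction of any substance, so the further a dose exceeds what is needed, the likelier the remainder is to stay active.

Her standard dose is roughly 500 times what VSG arrest requires. Carryover could extend the knockdown and make her underestimate reversibility, although this failure has not been demonstrated.

She should choose doxycycline. Its chemistry would suggest otherwise, but at about 300 pg/ml it arrests fully and still washes out well enough for recovery. Tetracycline needs about 2 ng/ml and is reportedly less consistent. Since these figures rest on one line, she should test 0, 0.03, 0.1, 0.3, 1 and 3 ng/ml doxycycline beside her standard induction, and adopt the lowest dose that matches its growth curve in every repeat.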